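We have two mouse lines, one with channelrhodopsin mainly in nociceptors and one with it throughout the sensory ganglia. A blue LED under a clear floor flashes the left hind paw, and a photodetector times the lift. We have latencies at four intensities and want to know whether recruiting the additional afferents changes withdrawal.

Start with what produces a latency. Light opens channels, afferents fire, and spinal circuits combine their input until the paw lifts. Abrupt light synchronizes firing, so different afferent mixtures can trigger similar reflexes. Brighter flashes preserve that synchrony.

Gradual light spreads recruitment over time, possibly letting touch fibers inhibit nociceptive signals, although this explanation is untested. The light's time course is therefore a variable to test.

Keep the pulses, and counterbalance them with at least seven ramps per mouse, I(t) = Imax × t/(15 s), each ending at withdrawal. As starting points, rest mice for at least two minutes between trials and choose one Imax that makes the faster line respond in 1–2 s.

If withdrawal is delayed on only some trials, a mouse's median may barely move while its spread grows. So calculate both the median and the coefficient of variation (SD/mean) of each mouse's ramp latencies, then compare lines using those values. Nonresponses belong to the slow tail, so censor them at 15 s and report their frequency.

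Evidence is limited, and opsin desensitization may contribute. Check for heating with full ramps in opsin-negative mice.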